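Turnover can erase an effect before the next measurement, and two things I have been reading bring this home.

One concerns deleting an essential gene in mouse sperm precursors. The protein goes within days, and the affected cells soon die. A late sample holds mostly cells that escaped, so a successful deletion looks inefficient, and waiting longer makes it look worse.

The other concerns genes induced while protein synthesis is blocked. Certain transcripts lag and then draw level, probably because of stress signalling and lost repression. A late reading shows no inhibition. In each case, the informative period lies inside a stretch that nobody sampled.

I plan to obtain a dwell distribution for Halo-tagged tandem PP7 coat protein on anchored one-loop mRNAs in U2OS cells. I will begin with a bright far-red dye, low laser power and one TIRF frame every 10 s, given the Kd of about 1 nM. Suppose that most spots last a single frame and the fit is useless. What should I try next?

I would be tempted to blame bleaching and space the frames further apart. But departing proteins would be lost from my record like the dying cells, while their replacements would hide the vacancy like the recovering transcripts. Slower frames would miss more visits, and bridging gaps would invent long ones. Since my events have no common trigger, one extra early sample would not help either.

I should speed up the whole movie. Visits to one loop in these cells average about 3.6 s and recur, although why they are so short is unknown. I will use 1 nM ligand and 100 ms exposures every 0.3 s, then fit on-times with minimal bridging. If the losses are dissociation, the RNA should remain visible, changing laser power should matter little, and a tenfold weaker loop should shorten the visits.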